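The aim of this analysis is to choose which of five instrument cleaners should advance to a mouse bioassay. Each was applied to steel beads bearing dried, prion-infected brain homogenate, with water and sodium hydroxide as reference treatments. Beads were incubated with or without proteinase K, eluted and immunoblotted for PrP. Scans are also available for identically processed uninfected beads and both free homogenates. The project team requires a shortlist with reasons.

Digestion took place on the steel, so resistant PrP may persist without its usual 6–8 kDa downshift. Scoring only truncated bands could therefore promote an ineffective cleaner. We will first verify that uninfected and water-treated infected beads show clear undigested signal, that both uninfected materials clear on digestion, and that infected homogenate shifts. We will then count all surviving PrP, shifted or unshifted, as contamination and shortlist the cleaners leaving least relative to the references. Because evidence for this pattern is limited, water-treated beads will establish its appearance in our system.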